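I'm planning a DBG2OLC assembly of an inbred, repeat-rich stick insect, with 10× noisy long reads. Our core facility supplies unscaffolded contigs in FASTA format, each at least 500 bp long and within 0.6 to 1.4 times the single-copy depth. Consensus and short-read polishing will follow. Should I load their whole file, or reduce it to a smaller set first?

Loading a whole contig file from a repetitive genome does give me pause, because matching by shared signposts goes astray when they are ambiguous or false. In raw assembler output, very deep contigs are probably collapsed repeats that tie unrelated long reads together, shallow ones are often errors, and tiny ones are uninformative. Removing them can make a DBG2OLC assembly longer and less fragmented.

Those contigs have to be present to do harm, though. Everything in your file is already above the usual 300 bp floor and inside the single-copy band, so there is nothing of that kind left to remove.

Load the whole file, with long reads of at least 1 kb. Start from `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, use the same contigs for consensus, and polish as planned.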